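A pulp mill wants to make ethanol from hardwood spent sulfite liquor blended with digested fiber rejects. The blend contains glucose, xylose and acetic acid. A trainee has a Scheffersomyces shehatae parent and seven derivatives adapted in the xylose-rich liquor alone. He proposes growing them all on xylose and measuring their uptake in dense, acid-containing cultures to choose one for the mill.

**Question 1. What could his proposal overlook, and does adaptation on xylose justify it?**

It could overlook a derivative that moves quickly from glucose to xylose under acid stress. The blend demands that move, but his cells would be induced before the measurement began. A derivative could therefore trail the parent in his assay and beat it at the mill. The main sugar during adaptation does not reveal which ability improved. Using only glucose would risk overlooking better induced uptake, so he needs both kinds of inoculum.

**Question 2. How should he carry out the comparison?**

He should divide each of the eight strains between defined media that differ only in containing 50 g/L glucose or 50 g/L xylose. He should collect them at the same growth stage with sugar still available, because glucose starvation can release the repression he wants to test. After washing without sugar, he should promptly inoculate at an optical density of 40–50 into 65 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, all at the same pH and aeration. The zero level distinguishes better switching in general from switching that withstands acid.

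Specific uptake is q = drop in xylose concentration / (elapsed time × mean biomass concentration). The clock starts at inoculation to capture the lag and stops for all cultures before the first exhausts its xylose. He should also measure ethanol yield.

**Question 3. How should he choose, and how sure can he be?**

He should build one ranking against the parent for each inoculum sugar and test for a strain × preculture interaction before averaging across them. Dividing glucose-grown q by xylose-grown q gives a switching index, with low values marking a costly transition. Where the rankings differ, the glucose-grown one better represents the mill.

Such reversals rest on little evidence, from a related yeast, so his own paired results must establish whether one occurs here. Finalists should then ferment the real blend, with rates checked per liter as well as per gram of cells in case they grow poorly.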